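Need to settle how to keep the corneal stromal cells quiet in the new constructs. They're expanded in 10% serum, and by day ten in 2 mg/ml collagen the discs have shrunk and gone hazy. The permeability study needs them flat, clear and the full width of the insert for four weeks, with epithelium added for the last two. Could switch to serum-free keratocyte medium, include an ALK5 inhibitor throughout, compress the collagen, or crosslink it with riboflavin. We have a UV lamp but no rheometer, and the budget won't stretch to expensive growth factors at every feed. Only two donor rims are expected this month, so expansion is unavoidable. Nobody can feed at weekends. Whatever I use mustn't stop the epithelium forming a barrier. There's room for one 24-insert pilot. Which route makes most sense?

I'll compress the collagen and switch to serum-free keratocyte medium. Removing serum reduces the drive to contract and go hazy, while dense collagen resists the remaining pull. Continuous ALK5 inhibition could affect the epithelium, so it stays a backup, and riboflavin with UV risks killing embedded cells.

1. I'll keep expansion to about three passages, freeze spare cells early, and give them a week without serum before casting. DMEM/F12 with ITS and 0.5 to 1 mM ascorbate 2-phosphate is cheap and suits Monday, Wednesday and Friday feeds.
2. I'll seed about 50,000 cells/ml in 2 mg/ml collagen, set it for 30 minutes at 37 °C, then compress with absorbers for 15 minutes, aiming for 100 to 150 µm. Doing this inside the insert preserves the full width, and seeding sparsely allows for compression concentrating the cells.
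3. At day 14, I'll add epithelium, keeping any serum brief and apical. Once it is confluent, I'll airlift with calcium at about 1 mM, ideally on a Monday so I can watch the medium level.

The pilot will have four groups of six: uncompressed, compressed, compressed with 10 µM SB431542 until two days before epithelial seeding, and compressed without stromal cells. All get the serum-free medium, with donors split evenly if both arrive. Four inserts per group get epithelium, leaving two as stromal blanks.

Weekly photographs over a printed grid will track width and clarity, so I don't need a rheometer. I'll follow TEER and finish with fluorescein permeability and αSMA staining, checking for edge leaks because even a small gap would look like a failed barrier.

If compression without inhibitor holds for 28 days and the barrier matches the group without stromal cells, that's my method. If shrinkage starts only after adding epithelium, I'll test continuing the inhibitor and recheck the barrier. If everything shrinks, I'll crosslink cell-free compressed gels with 0.1% riboflavin and UVA, wash them, and seed afterwards.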